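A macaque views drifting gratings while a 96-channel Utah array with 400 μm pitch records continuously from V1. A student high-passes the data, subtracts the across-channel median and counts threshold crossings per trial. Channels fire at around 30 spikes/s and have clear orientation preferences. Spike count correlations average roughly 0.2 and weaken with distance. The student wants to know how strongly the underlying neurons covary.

**1. Why might 0.2 be too high?**

Correlated background survives median subtraction and triggers joint crossings, which neither tuning nor distance dependence rules out. For Poisson-like counts with a shared artifact fraction c, r_observed ≈ c + (1 − c)r_true. A tenth of events being artifacts would nearly double a true 0.1.

**2. How should the spikes be extracted?**

Whiten first. From the preprocessed voltages X, obtain the channel covariance's eigenvectors E and eigenvalues Λ. Set W = E(Λ + εI)^(−1/2)Eᵀ, with a small ε for stability. Flag excursions over 3σ in WX, and refit W on unflagged samples of X so that spikes do not shape it. Multiply all of X by this matrix, then threshold, initially at −6σ of the whitened background. Drop events exceeding 20σ and retain the lower of minima within 0.2 ms.

**3. What would show that it helped?**

Evidence for the method is only qualitative, so plot coincidences and correlations against distance both ways. Crossings within ±0.5 ms should approach the 3% expected here by chance, with rates and waveforms largely preserved. If rates fall, match them before comparing.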